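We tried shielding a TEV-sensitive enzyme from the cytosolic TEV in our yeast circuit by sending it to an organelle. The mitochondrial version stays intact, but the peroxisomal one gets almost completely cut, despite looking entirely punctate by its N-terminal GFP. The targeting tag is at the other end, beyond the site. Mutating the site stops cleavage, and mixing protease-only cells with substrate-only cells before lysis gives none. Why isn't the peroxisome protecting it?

Most likely TEV is getting into the peroxisomes. Cutting in the cytosol would separate GFP from its targeting tag and leave it diffuse, so punctate GFP suggests cleavage during or after import. Your mixing control argues against cutting in the lysate.

Peroxisomes import folded proteins and their binding partners, so TEV could ride in on the substrate, and a few molecules could then cut the whole pool. Mitochondrial import unfolds cargo and leaves passengers behind. TEV might also enter independently, so check its C terminus for an accidental PTS1. Less likely, given such complete cleavage, your enzyme oligomerises and a few intact subunits carry in ones already cut.

The quickest test is to coexpress a separate, monomeric peroxisomal reporter with an internal TEV site, though it can recruit TEV too, so pair this with protease protection of TEV itself. Compare organelle pellets from cells with no substrate, cleavable substrate and the site mutant, using proteinase K with and without Triton. Protected TEV only with cleavable substrate indicates piggybacking, while protection in all three indicates independent entry. Imaging could miss so small a pool.

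For piggybacking, anchor TEV on the cytosolic face of the ER or plasma membrane and lower its expression. For an accidental signal, change its C terminus. If cutting persists, keep the mitochondrial version, or use the site mutant if your circuit allows it.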